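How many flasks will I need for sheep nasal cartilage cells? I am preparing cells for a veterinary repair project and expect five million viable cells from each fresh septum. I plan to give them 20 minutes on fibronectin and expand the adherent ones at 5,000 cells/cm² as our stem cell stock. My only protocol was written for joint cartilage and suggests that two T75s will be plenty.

Run a pilot before trusting that number. In human septal digests, about half the cells can attach, compared with roughly a tenth from joints. That does not establish a sheep value, and even the human results are mixed between laboratories, so measure your own.

Plate a counted aliquot under your intended conditions. The attached fraction is (input − cells in supernatant and washes) ÷ input. Confirm it microscopically, because cells lost during pipetting get scored as attached. Then multiply by your full input and divide by seeding density.

If you must order now, borrow the human estimate of 55%, with 70% as the upper allowance. That means 550–700 cm², or eight to ten T75s.

Also wait before calling these stem cells. Cultured human attached cells resemble unattached and unsorted cells in standard markers and growth, without a demonstrated matrix advantage over unsorted cells. Collagen findings and the multipotency of unattached cells are contested. Compare all three populations from several sheep at matching passage for three-dimensional matrix, collagens I and II, and bone, fat and cartilage formation. For progenitors, clone at low density and test prolonged division.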